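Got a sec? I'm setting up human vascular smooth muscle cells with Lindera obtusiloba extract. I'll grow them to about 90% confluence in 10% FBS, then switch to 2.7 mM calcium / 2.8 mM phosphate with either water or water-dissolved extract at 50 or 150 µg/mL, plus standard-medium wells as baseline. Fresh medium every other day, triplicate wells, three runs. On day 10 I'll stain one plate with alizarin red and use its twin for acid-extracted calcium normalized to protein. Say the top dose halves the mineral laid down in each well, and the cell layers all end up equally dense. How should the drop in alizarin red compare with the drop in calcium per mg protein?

Alizarin red binds calcium in the deposits retained on the plate, while acid extraction dissolves those deposits and measures their calcium. Both therefore follow mineral per well. Equally dense layers should contain similar amounts of protein, so normalization should leave the proportional change intact.

The extract could, however, contribute a signal of its own. Plant polyphenols can adsorb to cell layers, add colour and reduce copper in a BCA protein assay. If mineral were unchanged, inflated protein readings could then mimic protection in the normalized calcium, while alizarin and raw calcium stayed level. Faking a halving would require apparent protein to double, and even turning a true 50% drop into 60% would require a 25% inflation. With a water-soluble extract largely removed by washing and acid treatment before protein is measured, that much interference is unlikely. It would also be evident as higher protein readings in equally dense wells. Likewise, little free extract should remain to chelate calcium or compete with the dye.

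The stain also has a background and a limited range. Without any mineral, cells and matrix still retain some dye, so if background were a tenth of the calcified control signal, halving the mineral would give a raw drop of 45%. The standard-medium wells allow that to be subtracted. Thick deposits can stain less than proportionally, and photographs saturate readily, but eluted dye read within its linear range should track a twofold change reasonably well.

The two drops should therefore be about the same, each roughly 50% relative to the high-calcium, high-phosphate water control after baseline subtraction. Alizarin may show a slightly smaller drop, particularly if uncorrected or judged from images, and acid-extracted calcium is the better quantitative figure. Rinsing both plates gently with calcium-free solution and eluting the stain for absorbance is sufficient for the planned comparison.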